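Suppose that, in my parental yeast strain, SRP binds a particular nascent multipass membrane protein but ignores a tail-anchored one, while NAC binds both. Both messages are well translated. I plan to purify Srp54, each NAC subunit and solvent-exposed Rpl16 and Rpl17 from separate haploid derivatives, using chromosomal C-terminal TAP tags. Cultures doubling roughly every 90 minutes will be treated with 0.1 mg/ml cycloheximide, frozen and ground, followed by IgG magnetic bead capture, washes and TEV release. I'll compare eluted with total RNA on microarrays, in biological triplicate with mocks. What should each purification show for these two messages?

I start from what holds each message on the beads: the tagged protein binds or belongs to a ribosome, which cycloheximide keeps on its mRNA. If the answer came out wrong despite clean mocks and agreeing triplicates, I would suspect the tags, since each derivative could reproducibly differ from the parent.

Rpl17 lies near the exit tunnel, where SRP and NAC dock, so its tag might disturb their binding. But that purification only needs tagged ribosomes to translate these messages, and the SRP and NAC strains have untagged Rpl17. Could the Srp54 tag disable SRP? Serious loss of SRP function makes yeast grow slowly, so a 90-minute doubling argues strongly against it. Growth says less about NAC, which is dispensable, but its main ribosome anchor is at the beta subunit's N terminus, away from the tag. I think outright loss of binding is unlikely.

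I also wonder whether dividing by total RNA could disguise binding. A factor that captures most translated messages may give only an average normalized ratio for a real client, so I would judge recovery against the mocks too.

I expect Srp54 to enrich the multipass message and leave the tail-anchored one near background, since that anchor emerges only after termination. Rpl16 and Rpl17 should each recover both messages, with similar profiles. The main NAC subunits, Egd1 and Egd2, should also recover both, without necessarily showing strong relative enrichment. The scarce alternative beta subunit, Btt1, may give weaker signals, because binding by NAC overall need not mean binding by every form of it.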